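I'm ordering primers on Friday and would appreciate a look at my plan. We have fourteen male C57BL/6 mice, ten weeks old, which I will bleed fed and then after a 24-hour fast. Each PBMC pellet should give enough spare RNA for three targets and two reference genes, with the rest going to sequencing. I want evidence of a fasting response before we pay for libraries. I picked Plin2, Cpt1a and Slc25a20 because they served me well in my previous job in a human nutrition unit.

Please change the order to Srebf1, Insig1 and Scd1. Your current choices are all PPARα targets, and their behavior in people does not transfer to mouse PBMCs at 24 hours. You would probably spend your spare RNA finding that Plin2 had dropped and the other two had barely moved, even after a perfect fast. The replacements track SREBP-1, whose pathway is repressed as insulin declines, so success means that all three go down.

Since you are looking for a loss of signal, start with properly fed animals. Bleed two hours after lights-on, and end the fast at that hour about a week later. Record weight, glucose, insulin and β-hydroxybutyrate on both occasions for independent confirmation.

For each sample, subtract the average Ct of your two references from the target Ct. The fasted value minus the fed value is ΔΔCt. Proceed to libraries if the physiology confirms fasting and 2^(−ΔΔCt) is below one for each gene across the cohort.

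Not every lab sees the same pattern, so test a few pairs first, checking both the direction and that fed expression is comfortably detectable.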